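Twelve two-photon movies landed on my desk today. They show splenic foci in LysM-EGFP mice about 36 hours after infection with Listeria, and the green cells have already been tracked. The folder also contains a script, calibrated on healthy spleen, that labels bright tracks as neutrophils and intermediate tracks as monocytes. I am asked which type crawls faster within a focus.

I doubt these movies can answer that. By this stage, I should expect neutrophils and inflammatory monocytes to have largely overlapping EGFP levels, because lysozyme promoter activity can change with activation and maturity. The script would still produce two groups, but each would be a mixture, and a real speed difference could disappear.

The timing of this convergence is poorly established, so I will request flow cytometry on healthy and 36-hour spleens, using our dose and identical instrument settings. Among CD11b-positive cells, I will take Ly6G-positive, Ly6C-intermediate cells as neutrophils and Ly6G-negative, Ly6C-high cells as monocytes. Only then will I look at EGFP. For each mouse, I will calculate the ratio of medians and the overlap, which is the sum of the binwise minima of identically binned histograms, each scaled to total one.

If the healthy populations separate and the infected ones merge, the script's labels have to go. Meanwhile, I will report one speed distribution for myelomonocytic cells. Comparing the subsets will require movies with a second label.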